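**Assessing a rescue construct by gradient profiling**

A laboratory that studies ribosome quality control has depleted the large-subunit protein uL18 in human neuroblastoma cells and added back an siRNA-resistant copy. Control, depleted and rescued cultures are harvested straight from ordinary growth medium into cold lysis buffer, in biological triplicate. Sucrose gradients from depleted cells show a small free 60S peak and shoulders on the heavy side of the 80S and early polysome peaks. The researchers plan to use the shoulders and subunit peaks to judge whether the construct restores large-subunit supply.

The planned analysis is sound. The shoulders are halfmers, mRNAs carrying a 40S subunit in addition to their complete ribosomes. They become misleading when anisomycin is used to provoke collisions and their area is taken as ZNF598 activity, because the drug produces them even in ZNF598-knockout cells. That experiment calls for scoring the movement of polysomes into both 60S and 80S.

These cultures came straight from growth medium with no collision-inducing challenge, and the question concerns subunit supply. When 60S subunits are scarce, initiating 40S subunits wait longer for a partner. Halfmers accompanied by low free 60S are the classic result, and they can be measured as usual.

1. Load equal amounts of absorbance at 260 nm on identical gradients. Keep magnesium and salt concentrations constant, since both affect subunit association.
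2. Subtract the trace of a blank gradient and align the profiles on their ribosomal peaks.
3. Integrate 40S, 60S, 80S, polysomes and halfmers, applying one rule for separating shoulders to every sample.
4. Calculate H, the halfmer area divided by total ribosomal area. Also calculate the ratio of free 60S to free 40S.
5. Express recovery as 100 × (Hdepleted − Hrescued)/(Hdepleted − Hcontrol), provided that depleted and control cultures differ clearly beyond replicate noise.
6. Calculate recovery within each biological replicate, then report the mean and spread.
7. Confirm by immunoblotting that the depletion worked and the construct is expressed.

A successful rescue should shrink the halfmers and return the subunit ratio towards its control value. Read the two together, because a general fall in initiation can also reduce halfmers without restoring any subunits. If both recover, the profiles support restored large-subunit supply, and no anisomycin series or ZNF598 knockout is needed.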